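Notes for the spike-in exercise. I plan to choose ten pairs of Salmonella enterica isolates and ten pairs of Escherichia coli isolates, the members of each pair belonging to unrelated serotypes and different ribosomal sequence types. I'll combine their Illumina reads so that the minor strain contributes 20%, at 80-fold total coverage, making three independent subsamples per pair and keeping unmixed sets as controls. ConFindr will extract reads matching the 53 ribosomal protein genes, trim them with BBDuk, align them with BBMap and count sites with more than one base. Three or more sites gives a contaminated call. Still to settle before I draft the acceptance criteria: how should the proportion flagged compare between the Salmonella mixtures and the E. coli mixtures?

Different ribosomal sequence types need only differ at one base, whereas a contaminated call needs three. Since ribosomal protein genes are highly conserved, could some pairs be too similar to detect?

That is a real limit for close relatives, but these pairs come from unrelated serotypes. The 53 genes total roughly 20 kb, so even 0.1% divergence gives about 20 differing sites. As a rough estimate, unrelated lineages of either species should differ at tens of sites, sometimes more. Missing a pair would require about 99.99% identity across the whole set, which is typical of isolates within a lineage and unlikely with this selection.

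Depth is also sufficient. A 20% share of 80-fold coverage supplies about 16 minor-strain reads per site, somewhat fewer after trimming. Nearly every true difference should therefore be seen, and losing an occasional site in a subsample will not bring the total below three. The two species may give different numbers of mixed sites, but this will not affect a yes-or-no call when both are well above the threshold.

The proportion flagged should be essentially the same, at or very near 100% in both species. For the acceptance criteria, expect 30 of 30 Salmonella mixtures and 30 of 30 E. coli mixtures to be called contaminated, representing ten of ten pairs each, with the unmixed controls called clean.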